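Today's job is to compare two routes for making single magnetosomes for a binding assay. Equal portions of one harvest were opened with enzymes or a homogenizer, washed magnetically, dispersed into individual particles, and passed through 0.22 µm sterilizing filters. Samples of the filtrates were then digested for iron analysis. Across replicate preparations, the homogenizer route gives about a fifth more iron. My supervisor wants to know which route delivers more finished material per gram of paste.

Can I read this iron as magnetosome mass? That reading fails when unlysed bacteria remain in the product. They are magnetic, so washing retains them, and they contain unreleased crystals along with a good deal of other iron. A method that opens fewer cells can then seem to yield more.

Here, though, the iron was measured after sterilizing filtration. Whole cells are held back by those membranes, so however many survived either treatment, they were gone before the samples were digested. The magnetic washes had already removed the soluble iron released by broken cells. I have no reason to adjust for incomplete lysis.

I will do the ordinary calculation: subtract the digestion blank, multiply the concentration by the dilution factor and filtrate volume, and divide by the starting paste mass. Then I will compare the routes, with a confidence interval based on the independent preparations. Any magnetosomes lost on the filter count as a real process loss, since the question concerns finished material. If the difference stands clear of the scatter, I will recommend the homogenizer.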